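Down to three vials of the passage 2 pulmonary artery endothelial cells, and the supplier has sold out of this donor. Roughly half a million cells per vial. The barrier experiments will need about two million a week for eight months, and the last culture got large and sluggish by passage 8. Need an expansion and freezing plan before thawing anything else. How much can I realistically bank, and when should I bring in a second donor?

You can realistically bank 30 to 50 vials of half a million cells at passage 4 from two of your vials, keeping the third in reserve. You need about 70 million cells over 35 weeks, but each banked vial should grow into a week's supply, so aim for 45 to allow for failures.

Thaw one first into a coated T75, calling that passage 3, and change the medium the next morning. At 80 to 90% confluence, expect around 2 to 2.5 million cells. Reseed at 5,000 per cm², which should give 8 to 12 million at passage 4. This assumes four- to fivefold growth per passage, so check your counts before repeating with the second vial.

Freeze in medium with serum and 10% DMSO, cool at 1°C per minute, and move to liquid nitrogen vapour the next day. Test one vial per batch for recovery, mycoplasma, baseline barrier and thrombin response. Then thaw one a week, grow it through passage 5, and seed assays at passage 6. Log population doublings too, since barrier function can decline before cells look old.

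If growth is nearer threefold, even all three originals will give only about 27 vials. Banking at passage 5 would cover the gap, but only do that if passage 7 monolayers match your earlier ones. Otherwise, save this donor for the core experiments.

Order the second donor now, bank it in the next month or two, and compare the two side by side at matched passage. Switching only when you run out would confound donor with experiment date. Plan on confirming key findings in a third donor, and ask the supplier to reserve both the cells and enough of one serum or supplement lot for all eight months.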